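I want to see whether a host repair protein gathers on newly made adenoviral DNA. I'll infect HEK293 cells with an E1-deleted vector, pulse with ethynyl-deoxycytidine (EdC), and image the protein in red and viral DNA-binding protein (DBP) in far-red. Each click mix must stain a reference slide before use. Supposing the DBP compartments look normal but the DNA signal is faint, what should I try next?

Spoiled copper reagents would be the first suspect, but your reference slide would catch those. What it cannot test is whether your own cells install the tag. Any label delivered by feeding has to pass through the cell's metabolism, and if it stalls there, flawless detection chemistry has nothing to react with.

In your experiment DBP would show that compartments had formed, while the faint DNA channel would reflect a known shortcoming of HEK293: EdC labels adenoviral DNA very poorly there, as it does in HER911. The activating kinases are probably responsible, though that isn't established. You could spend weeks on brighter azides, or wrongly decide that your protein sits at inactive sites.

So change the nucleoside to 5-vinyl-2′-deoxyuridine (VdU), at 50 µM between 16 and 20 hours after infection. Fix, permeabilize and immunostain, then give fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. You need this DNA-intercalating probe, because standard tetrazine dyes can leave VdU undetected. Keep your antibody colors, and look for signal within DBP compartments above that of an infected, probe-stained coverslip without VdU.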